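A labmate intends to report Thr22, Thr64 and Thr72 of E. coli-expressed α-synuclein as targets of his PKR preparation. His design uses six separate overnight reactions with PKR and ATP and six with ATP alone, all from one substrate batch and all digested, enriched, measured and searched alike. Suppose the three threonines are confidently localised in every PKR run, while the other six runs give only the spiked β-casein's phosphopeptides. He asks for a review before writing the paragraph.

On those supposed results, his assignment is sound. Trouble arises when a bacterially expressed substrate gives phosphosites without added kinase and every identification is credited to the enzyme. For α-synuclein and PKR, that overlap can reach about half the list. Because labs differ in what they find, each batch should be checked with replicated kinase-free reactions.

His design already includes that check. The six ATP-only reactions use the same protein and the same processing, and they contain no α-synuclein phosphosites. The β-casein phosphopeptides show that enrichment and detection worked in those runs. One empty control would be unconvincing, given that such sites are detected intermittently, but he would have six empty controls against three sites present in every kinase reaction.

He therefore has no shared sites to resolve by comparing peak areas, and no control signal to trace. He should give the detection counts for both conditions and write, as planned, that his PKR preparation phosphorylates Thr22, Thr64 and Thr72.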